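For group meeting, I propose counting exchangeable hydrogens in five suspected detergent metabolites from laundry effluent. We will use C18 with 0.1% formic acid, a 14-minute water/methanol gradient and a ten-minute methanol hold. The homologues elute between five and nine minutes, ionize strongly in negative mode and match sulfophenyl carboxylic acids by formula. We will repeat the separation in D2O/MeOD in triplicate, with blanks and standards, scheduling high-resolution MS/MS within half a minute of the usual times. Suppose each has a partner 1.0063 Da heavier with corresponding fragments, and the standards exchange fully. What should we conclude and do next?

A shift of 1.0063 Da corresponds to one deuterium replacing one hydrogen in a singly charged ion. A sulfophenyl carboxylic acid has two exchangeable hydrogens, one on each acid group, and loses one when it ionizes. So we would expect exactly this shift, with one label in the anion implying two sites in the neutral molecule.

Could changing solvents mislead us in some other way? Heavy solvents alter viscosity and acid dissociation slightly, so peaks might move out of our half-minute windows. That would produce missing partners, though, and we are supposing that all five appear with corresponding fragments. Neighboring homologues differ by 14 Da, so we could not confuse them. Ordinary formic acid introduces some hydrogen, but at 0.1% it is tiny beside the solvent's deuterium pool. Back-exchange in the source could hide a site, yet fully exchanged standards make that unlikely.

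Might the partner just be the carbon-13 peak? That lies 1.0034 Da higher, about 3 mDa away, or roughly 10 ppm at these masses, which our mass measurement should distinguish. It would also remain a minor companion to a dominant unshifted ion. Carryover from surfactant-rich effluent is conceivable, but the long methanol hold should limit it and the blanks would reveal it. Exchange at carbon should be negligible for these structures during a short, mildly acidic run.

The remaining risk is overstatement. The count argues against isomers with more or fewer labile hydrogens, but it cannot locate the ring along the chain or exclude every alternative with two such sites.

We should run the experiment as proposed and, given this outcome, conclude with good confidence that each compound has two exchangeable hydrogens. At group meeting we can present all five as probable sulfophenyl carboxylic acids, supported by formula, fragments and exchange, with positional isomers unassigned.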